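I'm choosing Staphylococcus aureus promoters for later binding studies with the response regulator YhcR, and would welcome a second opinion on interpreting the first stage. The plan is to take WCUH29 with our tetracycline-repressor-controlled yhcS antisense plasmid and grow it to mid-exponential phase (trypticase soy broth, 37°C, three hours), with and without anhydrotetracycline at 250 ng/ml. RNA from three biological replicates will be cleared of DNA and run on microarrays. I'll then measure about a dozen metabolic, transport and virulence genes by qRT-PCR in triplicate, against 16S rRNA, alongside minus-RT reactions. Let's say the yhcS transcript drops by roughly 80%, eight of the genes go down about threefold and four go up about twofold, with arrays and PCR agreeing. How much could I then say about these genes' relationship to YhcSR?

I'll start with the inducer, which enters the cells and releases TetR. Could it also change these transcripts by itself? Anhydrotetracycline is a poor ribosome inhibitor, and 250 ng/ml is an ordinary inducing dose for S. aureus. It could nudge a sensitive gene, but I doubt it would produce this whole set of twofold to threefold changes. An empty-vector culture with inducer would settle that cheaply for the favourites.

Next, the antisense RNA lowers the yhcS message, probably taking the cotranscribed yhcR with it, and existing protein dilutes as the cells divide. From there the effect can pass directly to promoters, through other regulators, or through slower growth, since YhcSR is essential. That last route is quite capable of shifting metabolic and virulence transcripts severalfold, so I expect some hits to be indirect.

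Finally, the RNA is extracted, copied and compared with 16S. The minus-RT reactions cover leftover DNA. Ribosomal RNA content can change with growth, but a shifted reference would move every ratio the same way, whereas these move in both directions and agree with the arrays. That agreement supports the measurements without identifying their cause.

I'd therefore say that these genes respond to induced yhcS knockdown, with eight behaving as though YhcSR promotes their expression and four as though it restrains it, directly or indirectly. That is enough to choose their promoters for binding studies, but I wouldn't yet call any of them a direct YhcR target.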